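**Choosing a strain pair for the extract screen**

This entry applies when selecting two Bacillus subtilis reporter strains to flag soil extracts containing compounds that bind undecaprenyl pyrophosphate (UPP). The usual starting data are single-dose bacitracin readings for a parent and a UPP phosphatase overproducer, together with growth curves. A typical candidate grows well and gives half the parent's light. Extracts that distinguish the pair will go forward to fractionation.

Choose a pair whose half-maximal doses (EC50) differ for bacitracin but match for drugs with other targets. A healthy overproducer can be dim toward many inducers, sending the wrong extracts to fractionation.

1. Include a bcrC deletion, because surplus UPP may separate the strains better than depletion.
2. Measure light per OD after about 30 minutes across subinhibitory doses, from none to plateau, because one dose confounds amplitude with sensitivity.
3. Record the plateaus, then express each curve as 0–100% of its own span to remove brightness differences.
4. Fit y = 100/(1 + (EC50/dose)^h), with h as slope. Apply an extra sum-of-squares F test to shared versus separate EC50 values to distinguish a shift from noise.
5. Run mersacidin, and nisin on a PsdAB reporter. Reject pairs that also differ here, since they lack specificity.
6. Complement the deletion and uncouple sensor expression from its own promoter to exclude secondary mutations and feedback.
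7. Trial known compounds blind before screening, because the evidence is narrow and experience differs between laboratories.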